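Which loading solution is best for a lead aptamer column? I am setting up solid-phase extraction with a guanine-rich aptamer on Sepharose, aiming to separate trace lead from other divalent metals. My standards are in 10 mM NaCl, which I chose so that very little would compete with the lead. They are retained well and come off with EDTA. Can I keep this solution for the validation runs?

The detail that stands out is that your only salt is dilute and monovalent. It leaves many sites on the DNA backbone and support available to divalent metals, so lead sticks whatever the sequence and separates poorly from cadmium and cobalt.

Switch to 5 mM MgCl₂ alone at pH 6.0. Magnesium probably occupies those sites, although that explanation is unproven. For a 30 mg bed, use 5 mL to condition, 1 mL to load and a full 5 mL to wash, all at 4 °C. Acidic standards shift this unbuffered medium, so recheck the sample pH. Recover the lead with three 250 µL portions of room-temperature 1 mM EDTA at pH 6.0, each held for seven minutes.

Validation needs two tests, with every fraction analysed. At 30 ng per metal, cadmium and cobalt should mostly leave before elution, although copper will not. A parallel poly-T column should also return only about a tenth of the lead, against about four fifths for the aptamer. Repeat both tests whenever you add anything to the medium.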